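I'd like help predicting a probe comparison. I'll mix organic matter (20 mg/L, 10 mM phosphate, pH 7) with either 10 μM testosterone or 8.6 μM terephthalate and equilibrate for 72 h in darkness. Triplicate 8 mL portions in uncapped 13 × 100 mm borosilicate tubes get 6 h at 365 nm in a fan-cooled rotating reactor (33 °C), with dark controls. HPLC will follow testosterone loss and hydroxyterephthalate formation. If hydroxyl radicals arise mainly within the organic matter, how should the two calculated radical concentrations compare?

HPLC responds to concentration, so I first ask whether losing water could hide testosterone loss and inflate hydroxyterephthalate. Each tube exposes only about 1 cm² of liquid, somewhat below the rim. At 33 °C for six hours, I roughly estimate 0.1 to 0.3 mL of evaporation, allowing for the fan, or about 1 to 4% of the sample. That barely changes the product measurement. It would trim a testosterone loss of, say, 20% to about 17 to 19%, and would conceal it only if the true loss were a few percent. It is unlikely to erase a severalfold difference, and weighing the tubes would provide a correction.

What would I see if radicals were not concentrated within the organic matter? Both probes should then give similar values, after allowing for their rate constants and the hydroxyterephthalate yield. A false gap could arise because testosterone disappearance records any reaction, while destruction of hydroxyterephthalate would lower the other estimate. At 365 nm, however, testosterone barely absorbs and hydroxyterephthalate absorbs only weakly. Testosterone's electron-poor enone is also a poor target for singlet oxygen and most organic matter triplets. I expect these routes to be secondary, and irradiating each compound in buffer would check the direct photolysis.

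That leaves where the probes sit. Terephthalate is a dianion at pH 7, so it stays away from the negatively charged organic matter and reports radicals in the bulk water. Neutral testosterone partly associates with that material and meets radicals before they are scavenged.

I therefore expect testosterone to give the higher calculated concentration, plausibly by severalfold or more, although the exact ratio depends on binding. Because much of the testosterone remains dissolved, its value is an average over bound and free probe and will understate the concentration inside the organic matter.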